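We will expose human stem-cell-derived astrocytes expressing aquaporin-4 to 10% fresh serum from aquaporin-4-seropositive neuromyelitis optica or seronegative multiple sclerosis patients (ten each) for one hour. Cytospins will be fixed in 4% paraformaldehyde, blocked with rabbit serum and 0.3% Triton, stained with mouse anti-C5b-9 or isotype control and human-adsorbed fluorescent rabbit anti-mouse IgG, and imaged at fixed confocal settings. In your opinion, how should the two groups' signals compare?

Let's follow the steps that produce the signal. Aquaporin-4 antibodies are mainly IgG1 and bind extracellular loops of the channel on living astrocytes. Clustered antibody recruits C1q, and because our serum is fresh, it supplies the complement needed to assemble C5b-9. An hour in 10% serum should be enough. The multiple sclerosis sera also contain complement, but lack this antibody to focus it on the membrane.

Could we just be detecting bound patient IgG? That would favour the same group, so it is worth considering. However, our secondary is adsorbed against human immunoglobulin, and any remaining cross-reaction would also appear with the isotype control. The rabbit serum block matches the secondary's host and goes on after fixation, with detergent, so it is an unlikely source of convincing C5b-9 staining.

Next, we ask whether the astrocytes could protect themselves. They carry complement regulators such as CD59, which limit assembly of the complex. To erase the difference, these would have to stop nearly all deposition, whereas dense antibody binding to aquaporin-4 arrays can overcome that protection. We would expect weaker staining with low-titre sera, and little from any patient receiving a C5 inhibitor, without losing the overall group difference.

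At the other extreme, the most heavily attacked cells might lyse and be lost during cytospin preparation. That would make us underestimate deposition, but we would have to lose nearly all the positive cells to hide it. After one hour in diluted serum, plenty of injured, C5b-9-bearing cells should remain, and cell counts would reveal major losses.

So we should see clearly stronger C5b-9 staining with the neuromyelitis optica sera, probably punctate and membrane-associated, with variation between patients. The multiple sclerosis group should show low staining, near or slightly above the isotype background. The design supports that comparison as it stands.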